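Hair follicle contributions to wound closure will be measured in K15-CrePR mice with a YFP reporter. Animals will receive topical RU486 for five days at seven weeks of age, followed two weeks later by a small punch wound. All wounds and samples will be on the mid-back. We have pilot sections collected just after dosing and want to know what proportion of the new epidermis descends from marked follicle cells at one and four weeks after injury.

The seven-week induction stands. Dosing at postnatal days 5–9 is advisable for luminal-only tracing in paw sweat glands, where adult K15-CrePR induction also marks myoepithelial cells. Mouse back skin has no sweat glands, so those cells cannot enter our counts, and that window should not be assumed to apply to follicles. For each mouse, we will divide YFP-positive keratinocytes by all keratinocytes in the new epidermis and compare with vehicle controls. Since laboratories report varying K15 specificity, we will first inspect the pilot sections for labeled bulges and unlabeled epidermis between follicles.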